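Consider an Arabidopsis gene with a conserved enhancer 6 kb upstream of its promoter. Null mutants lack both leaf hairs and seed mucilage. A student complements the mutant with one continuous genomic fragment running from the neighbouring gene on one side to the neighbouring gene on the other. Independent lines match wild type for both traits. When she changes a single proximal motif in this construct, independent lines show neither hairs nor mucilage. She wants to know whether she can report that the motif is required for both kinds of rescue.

The loss of two processes after one mutation can mislead when a distant enhancer has been trimmed close to its conserved core and fused to the promoter. Such a construct may be only just sufficient, so a mutation can abolish a process that a longer fragment would have supported. The remedy in that case is to repeat the mutation with several kilobases of native sequence around the enhancer.

This student's fragment, however, is continuous from one neighbouring gene to the other. The enhancer already has its native flanks and its normal distance from the promoter, and both traits are fully rescued. There is no trimmed sequence to put back, so the ordinary reading is correct.

She should tabulate the fraction of independent lines with hairs and, separately, the fraction with mucilage. She should compare the intact and mutated constructs for each trait, showing wild type and the null alongside them. She can then report that the motif is required for the genomic transgene to restore both leaf hairs and seed mucilage.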